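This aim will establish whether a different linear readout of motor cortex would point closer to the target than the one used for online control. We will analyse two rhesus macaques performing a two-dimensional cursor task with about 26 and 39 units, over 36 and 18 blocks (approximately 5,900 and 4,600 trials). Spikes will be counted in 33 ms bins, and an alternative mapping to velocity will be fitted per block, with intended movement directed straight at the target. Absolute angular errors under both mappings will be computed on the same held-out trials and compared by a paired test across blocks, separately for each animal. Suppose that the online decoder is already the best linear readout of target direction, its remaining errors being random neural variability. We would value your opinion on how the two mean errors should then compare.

The obvious expectation is that the two mean errors will be about equal. If the online decoder is already the best linear readout of target direction, refitting can at most recover an equivalent mapping, and it cannot remove random neural variability.

What could undo this is the alternative's apparent advantage: it is fitted afresh to each block and explicitly trained to point at the target. If it were scored on its training data, it would absorb some noise and look better even with nothing real to find. Here, however, both mappings are scored on the same held-out trials, where fitted noise gives no benefit. Block-specific fitting could also exploit drift in tuning, but that would mean the online decoder was no longer the best readout, contrary to the supposition.

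That leaves estimation error, which works against the alternative. Blocks average about 160 and 260 trials, probably supplying a few thousand bins each to fit roughly 26 or 39 weights per velocity component. Even allowing for correlation between neighbouring bins, the penalty should be small, although a paired test could detect it if it is consistent across blocks.

The straightforward expectation therefore holds. In each animal, the alternative's mean error should be about the same as the online decoder's, or slightly larger. A reliable reduction on held-out trials would be evidence that the online decoder was not the best linear readout.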